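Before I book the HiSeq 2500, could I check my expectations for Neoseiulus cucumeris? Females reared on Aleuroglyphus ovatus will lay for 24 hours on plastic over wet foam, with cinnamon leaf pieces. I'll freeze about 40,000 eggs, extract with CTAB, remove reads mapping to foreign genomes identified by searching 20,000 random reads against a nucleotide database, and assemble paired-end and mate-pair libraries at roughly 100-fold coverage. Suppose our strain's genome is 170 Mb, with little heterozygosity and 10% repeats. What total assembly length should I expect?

Let's put 170 Mb on the board and ask what could add to it or subtract from it. The tube may contain prey debris or eggs, leaf fragments and microbes, while our filter recognises only what resembles the database. Aleuroglyphus may be poorly represented there, so we cannot assume that its reads will all disappear.

Surviving the filter is not enough, however, because foreign DNA also needs sufficient depth to assemble. At 100-fold coverage we have about 17 Gb of reads. If prey contributed 1%, that would be 170 Mb of reads, or roughly one- to twofold coverage of a mite-sized genome, which yields very little assembled sequence. We would need something like 5–10% prey DNA to add tens of megabases. That is unlikely in a reasonably clean collection of eggs, which have no gut full of prey. Traces of cinnamon would be covered even more thinly. An abundant bacterium could assemble, but at 1% it would contribute about 200 of our 20,000 screening reads and would probably be noticed. Even if missed, it would add only a few megabases.

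In the other direction, short reads collapse similar repeats. We have 17 Mb of repeats in total, so losing a quarter to a half costs roughly 4–9 Mb, and mate pairs will restore some of that span as gaps within scaffolds. Low heterozygosity means little inflation from alleles assembling separately. We don't need these gains and losses to cancel, since each is small on its own.

We should expect an assembly close to the genome size and probably slightly below it, roughly 160–170 Mb of scaffolds, with somewhat less ungapped sequence. A routine plot of scaffold GC content against coverage should reveal any small foreign remainder, and nothing here argues against booking the run.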